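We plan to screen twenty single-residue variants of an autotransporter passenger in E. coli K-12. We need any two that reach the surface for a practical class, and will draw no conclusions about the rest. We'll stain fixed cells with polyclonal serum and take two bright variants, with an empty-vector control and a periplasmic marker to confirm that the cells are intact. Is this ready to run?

**Best answer:** Using one probe on a set of altered proteins raises the question of access, because a target with obstructed sites can pass for an absent one. Amyloid fibrils formed with certain polymer additives can give hardly any dye signal, possibly because the dye's grooves are blocked. Similarly, one substitution can leave an exported passenger invisible to a polyclonal serum, apparently through altered folding.

For that to mislead you, though, you would have to interpret a dark sample, and you are interpreting only bright ones. Hiding epitopes removes signal, and cannot make an internal passenger stain on an intact cell. At worst you will pass over a usable variant.

Run it as written. With those controls blank, positive staining is good evidence of export, so take your two bright variants.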